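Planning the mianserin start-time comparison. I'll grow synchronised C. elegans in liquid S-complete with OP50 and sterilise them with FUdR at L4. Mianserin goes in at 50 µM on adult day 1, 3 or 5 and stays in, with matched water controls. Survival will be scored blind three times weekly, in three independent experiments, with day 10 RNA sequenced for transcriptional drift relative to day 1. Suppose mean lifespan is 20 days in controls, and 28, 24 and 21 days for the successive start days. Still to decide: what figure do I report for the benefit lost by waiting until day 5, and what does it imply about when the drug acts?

Starting later also shortens exposure, so duration could be masquerading as timing. However, worms started on day 5 still receive about 16 days of drug, and the delay covers only a fifth of a control lifespan. A benefit proportional to exposure would therefore mostly survive, whereas this one nearly disappears.

The gains are 8, 4 and 1 days, or 40%, 20% and 5%. I'll report that waiting until day 5 loses 7 of the 8 days, about 88% of the benefit, with a confidence interval from the three experiments. Mianserin needs to be present in early adulthood to extend life substantially, and that opportunity has largely passed by day 5.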